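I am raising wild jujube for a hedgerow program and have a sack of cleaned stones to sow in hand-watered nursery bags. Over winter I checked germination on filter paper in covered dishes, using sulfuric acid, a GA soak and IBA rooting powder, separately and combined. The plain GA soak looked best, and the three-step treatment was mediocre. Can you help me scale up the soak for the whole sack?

Keep the three-step treatment in contention, because the order on filter paper can flip in nursery bags. GA alone may barely beat untreated stones there, possibly because watering rinses it off the intact endocarp. That is not established for jujube, so check with a small sowing.

Give about 70 stones each no treatment, acid, GA, IBA, acid then GA, or acid then GA then IBA. Use your everyday soil and watering. After two months or more, compare the share that became living seedlings, and only then treat the sack.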